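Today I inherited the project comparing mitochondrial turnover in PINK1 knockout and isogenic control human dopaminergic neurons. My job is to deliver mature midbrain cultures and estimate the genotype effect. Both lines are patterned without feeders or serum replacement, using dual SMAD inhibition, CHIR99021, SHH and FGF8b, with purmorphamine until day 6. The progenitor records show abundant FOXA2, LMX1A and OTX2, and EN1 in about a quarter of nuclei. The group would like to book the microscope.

A rushed estimate would be labeled a midbrain dopaminergic phenotype when many of the neurons might have come from incompletely specified progenitors. The three abundant markers can't protect me from that, because they plateau before regional identity is settled. EN1 is the warning, and the day 6 cutoff is a plausible cause alongside our WNT and FGF8 settings. Sustained purmorphamine can make EN1 much more common with no visible change in the other counts.

So I need to settle exposure first. For each genotype I'll run at least three differentiations, starting 2 µM purmorphamine on day 1 and either stopping on day 6 or continuing to day 16. Every well gets fixed on day 16, since older cultures gain EN1 anyway.

The rest must be shared. I'll begin day 0 in Neurobasal/B27 containing 100 nM LDN193189, 10 µM SB431542 and around 0.8 µM CHIR, titrated to nudge OTX2 transcripts down without inducing GBX2. SB431542 comes out on day 5. SHH at 100 ng/mL starts on day 1, FGF8b at 100 ng/mL starts on day 9, and CHIR goes to 7 µM on day 11. Those three stay to the end.

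My deciding number is the percentage of all nuclei co-stained for EN1 and LMX1A. A stronger qPCR signal could just mean more RNA in the same cells. I want a repeatable advantage with no loss of FOXA2 or OTX2, and one schedule for both genotypes so that treatment doesn't confound the answer. Harvest day and the CHIR boost can each be tuned afterward.

To rule out anterior hindbrain, I'll verify OTX2 within EN1-positive cells and low GBX2 and KROX20. Before imaging mitochondria, I'll confirm that TH neurons still express EN1 and FOXA2.

I can't promise that extension will work in these lines, as the evidence is narrow and the mechanism unresolved. I'll book the microscope once the paired counts are in.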